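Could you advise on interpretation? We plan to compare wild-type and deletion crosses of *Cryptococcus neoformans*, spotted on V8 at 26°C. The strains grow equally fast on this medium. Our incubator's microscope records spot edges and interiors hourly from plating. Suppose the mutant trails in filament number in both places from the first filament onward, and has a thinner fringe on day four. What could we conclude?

Most people would ask whether the mutant is simply sickly, but your equal growth rates answer that.

A day-four fringe does resemble those endpoints that miss a passing effect, as when silenced yeast DNA blocks a foreign polymerase at first but leaks after long exposure. In *Cryptococcus*, a cross lacking a repressor can filament by about 8 hours and still end with a thin fringe, possibly because it shuts down early. Other labs' results are mixed, so it is something to check against onset and interior filaments.

That error requires an early lead that nobody saw. Your hourly record already covers the period, and in the outcome you describe the mutant is never ahead. Read the thin fringe in the usual way, and report that the result supports a role for the gene in promoting filamentation.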